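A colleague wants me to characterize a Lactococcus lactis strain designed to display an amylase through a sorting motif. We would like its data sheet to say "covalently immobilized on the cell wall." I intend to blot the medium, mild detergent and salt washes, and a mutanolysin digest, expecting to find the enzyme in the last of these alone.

That blot would not justify the wording. An enterococcal pilin can fractionate this way with no sortase present, so I should check whether our fusion does too. I'll express it in a host lacking every sortase and blot all fractions beside those of the normal host, loading equal cell equivalents. Extra enzyme in the mutant's medium or washes would support sortase-dependent anchoring, even with a strong digest band remaining. Until I see that, the sheet will claim only tight cell association and release on digesting the wall.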